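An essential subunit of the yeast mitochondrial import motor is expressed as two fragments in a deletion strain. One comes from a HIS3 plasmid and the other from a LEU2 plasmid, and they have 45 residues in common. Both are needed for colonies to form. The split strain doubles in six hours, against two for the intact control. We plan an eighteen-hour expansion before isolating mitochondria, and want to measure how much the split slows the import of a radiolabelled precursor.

The measured import rate reflects every cell harvested, so we must derive the culture's composition.

Suppose recombination through the shared segment restores the gene in a few cells. They can lose one plasmid and still live in rich medium. Over time t they multiply by 2^(t/Tr), while split cells multiply by 2^(t/Ts), where Tr and Ts are their doubling times. Their ratio therefore rises by 2^[t(1/Tr − 1/Ts)]. If revertants grow like the control, this is 2^[18(1/2 − 1/6)], or 64-fold. Their mitochondria make the defect look smaller.

Cells missing a marker cannot multiply when it is selected. It follows that every plate, starter and main culture should use synthetic glucose medium lacking histidine and leucine. Begin at 30°C, allow Ts × log2(target OD/starting OD) using Ts measured in that medium, and harvest in logarithmic phase. Treat a control carrying both markers identically.

This mechanism is likely but unconfirmed, and it leaves room for recombinants that retain both markers. Immunoblot each preparation for both fragments beside the control, and discard any showing full-length protein.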